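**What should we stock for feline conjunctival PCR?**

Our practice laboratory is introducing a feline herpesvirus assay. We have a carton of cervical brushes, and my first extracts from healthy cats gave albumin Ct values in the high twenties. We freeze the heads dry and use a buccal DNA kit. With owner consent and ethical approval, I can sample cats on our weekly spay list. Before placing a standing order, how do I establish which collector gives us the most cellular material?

**Best answer**

Make a small flocked swab your first candidate. The brush looks as though it should win because it scrapes harder, yet on normal cat conjunctiva you can expect the swab to come up two to three cycles earlier, or about five times the DNA. This holds even with the patient asleep. What reaches your PCR depends on mucosal contact, detachment, retention and release, and stiffness mainly helps with detachment. A little fibrous tip probably suits the narrow sac better, though that explanation is unconfirmed.

You can settle your order as follows.

1. Work out numbers from n ≈ 8 × (SD/d)² + 2, which gives 80% power. SD describes the within-cat differences, and d is the smallest gap you care about. Planning values of 1.8 and 1 cycle give 28 cats.
2. Book some extras. You will need to drop herpesvirus-positive cats and any with inflamed eyes, as inflammatory cells inflate host DNA.
3. Toss a coin for which eye gets the swab, and brush the other.
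4. Put both through your real workflow, for example dry storage at −20 °C and buccal kit extraction into 50 µL. How well a head sheds its cells is part of what you are buying.
5. Measure albumin in duplicate alongside a standard curve. For both devices, a 1:10 dilution should add about 3.3 cycles if inhibition is absent.
6. Calculate ΔCt = mean brush Ct − mean swab Ct for every cat. Check normality and use a paired t-test. Overlapping raw Ct ranges can hide a consistent difference within cats.
7. Report (1 + E)^(mean ΔCt) as the swab-to-brush ratio, where E is efficiency expressed as a fraction.

The check is worthwhile because the evidence covers very few products, and a miniature brush might behave differently. Albumin is also only a proxy for cell yield. Claims about herpesvirus sensitivity would need infected cats.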